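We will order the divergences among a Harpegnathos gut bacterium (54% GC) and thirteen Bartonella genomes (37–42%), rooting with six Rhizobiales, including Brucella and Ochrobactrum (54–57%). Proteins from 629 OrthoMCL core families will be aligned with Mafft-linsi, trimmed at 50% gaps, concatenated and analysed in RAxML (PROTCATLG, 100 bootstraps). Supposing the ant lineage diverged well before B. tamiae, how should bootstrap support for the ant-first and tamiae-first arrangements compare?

I start with what the supposed history would leave in the alignment. If the ant lineage split off well before B. tamiae, a substantial internal branch unites B. tamiae with the other Bartonella. A set of 629 proteins should give roughly 200,000 columns, so even a branch of 0.01 substitutions per site would carry around two thousand changes. Sampling noise should be small against that.

My main hesitation is composition. GC content affects proteins too, with AT-rich genomes favouring lysine, isoleucine and asparagine, and GC-rich ones alanine, glycine and arginine. PROTCATLG allows rates to vary among sites but assumes one composition across the tree. It could therefore draw the 54% GC ant bacterium towards the outgroups and group the AT-rich Bartonella together. Across this GC gap, I expect some such pull. However, it favours ant-first, which is the true order by supposition. It could exaggerate the internal branch, but it would not reverse the result.

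Could something pull the other way? Long-branch attraction might drag B. tamiae towards the root, but it would need to be exceptionally fast-evolving to overcome both a long internal branch and the compositional effect. Nothing given suggests that, and six outgroups, including close relatives, help to break up the root branch. Occasional paralogues or transferred genes are similarly unlikely to outvote hundreds of core families.

So I expect ant-first in all or nearly all of the 100 bootstraps, and tamiae-first at or near zero. The number to read is the support for the clade containing all thirteen Bartonella, including B. tamiae, to the exclusion of the ant bacterium. Because bootstraps measure consistency and can also reach 100% under systematic bias, I would use a Dayhoff-recoded analysis if I needed to argue that the order is independent of composition. Under the history supposed, it should hold there too.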